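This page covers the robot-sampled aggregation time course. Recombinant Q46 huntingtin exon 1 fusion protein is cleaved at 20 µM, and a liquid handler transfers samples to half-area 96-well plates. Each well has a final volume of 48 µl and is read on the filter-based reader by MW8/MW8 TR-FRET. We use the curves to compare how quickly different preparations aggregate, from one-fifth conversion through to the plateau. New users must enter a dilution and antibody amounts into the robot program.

1. Program 1 µM total protein in the final well. Only the aggregated share counts, so one-fifth conversion supplies 200 nM, about five times the approximate 40 nM detection limit. This is the most important setting. Diluting to 10 nM to avoid antigen excess would probably hide the whole reaction, and a larger well does not remedy a low concentration.

2. Supply 8 ng MW8-terbium and 80 ng MW8-d2 in 24 µl of mix per well. The base recipe uses 1 ng and 10 ng in 6 µl, and multiplying by 48/6 preserves those concentrations.

3. Before the first run, titrate fully aggregated material twofold from a few micromolar to about 20 nM final. The expected window of two log units has a narrow evidence base and may move with the reader, labeling or aggregate structure.

4. Take the concentration giving the blank mean plus three standard deviations as your limit. Adjust the setting so that the plateau lies high in the proportional region. Wells near blank need more sample, whereas signal that increases on dilution suggests a hook.

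5. Have the robot mix the reaction before each withdrawal, because aggregates settle. For 1 µM final, dilute tenfold in buffer containing albumin and Tween-20, then add 24 µl to the antibodies.

6. Include uncleaved fusion protein and cleaved Q16 at matching concentrations. These show whether the signal is specific to aggregates. Do not substitute 4C9/4C9, which also responds to these controls.

7. Incubate for one hour at room temperature and record the 665/615 nm ratio. Keep the timing identical, since aggregation may continue in the well.

8. Use washed electrochemiluminescence if you need the earliest traces of aggregate. It reaches picomolar levels with the same pair. Dilute to below about 1 nM total protein there, because unaggregated protein can register above that.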